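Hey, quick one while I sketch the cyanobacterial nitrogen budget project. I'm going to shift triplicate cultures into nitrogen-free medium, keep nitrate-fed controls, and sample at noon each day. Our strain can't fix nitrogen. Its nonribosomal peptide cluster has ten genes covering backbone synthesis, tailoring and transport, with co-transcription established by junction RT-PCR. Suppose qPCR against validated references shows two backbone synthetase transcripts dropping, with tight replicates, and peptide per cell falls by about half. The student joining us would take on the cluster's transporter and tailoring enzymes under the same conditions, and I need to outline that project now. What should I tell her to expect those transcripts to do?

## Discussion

The easy prediction is that everything falls together, since the genes are co-transcribed and a starving nonfixer has little nitrogen for peptides. Validated references and tight replicates make the backbone decline believable, and noon sampling with fed controls largely removes daily rhythm as an explanation. What I doubt is whether two transcripts can speak for ten genes.

Junction RT-PCR shows that some RNA molecules span neighboring genes. It doesn't show that those molecules supply most of each gene's message, or that they still do during starvation. Internal promoters and differences in RNA stability could separate the segments. The halved peptide content doesn't settle this, because reduced backbone synthesis or scarce amino acids would produce it whatever the other genes did.

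Is there a particular reason to expect separation here? Ten genes covering synthesis, tailoring and transport sounds like the microcystin cluster, although the product isn't named. That cluster has internal transcription starts as well as long messages, and it is a target of the nitrogen regulator NtcA, which can activate or repress depending on where it binds. Nitrogen withdrawal is therefore just the sort of treatment that could change the balance among transcripts. The long synthetase messages could dwindle while shorter ones covering accessory genes persist or increase.

I would tell her that the transporter and tailoring transcripts may well hold steady or even rise while the backbone transcripts fall. I'm fairly confident that a shared decline is unsafe to assume, though much less sure of the direction for any one gene. I'd frame her project as a test of whether the cluster splits its response, measuring each accessory gene separately alongside the two synthetases in the same RNA samples across the time course.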